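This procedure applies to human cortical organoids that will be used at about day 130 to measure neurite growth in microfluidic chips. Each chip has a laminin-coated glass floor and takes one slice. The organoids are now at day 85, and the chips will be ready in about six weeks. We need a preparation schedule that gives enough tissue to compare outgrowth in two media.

1. **Leave the organoids whole until plating day.** Slicing now and storing the slices in medium would limit core necrosis, but in practice slices floated for weeks, or even days, fail to attach to coated glass. Fresh ones attach and sprout. The reason is unknown.
2. **Have the chips coated before you cut.** A late chip must postpone the slicing too.
3. **Cut at 200–250 µm.** Expect some central necrosis, which is common beyond about day 100.
4. **Allow 1–3 hours of recovery in the incubator, then plate.** This timing works, although three hours is not a measured cutoff.
5. **Keep slices with holes.** In cortical organoids, the dead centre tends to drop out at cutting or within a few days. The living ring attaches and sprouts.
6. **Count attached slices after the day-two medium change, and inspect outgrowth on day four.** This tells you how many are usable for comparing the media.

Book the vibratome and the chip loading for the same date.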